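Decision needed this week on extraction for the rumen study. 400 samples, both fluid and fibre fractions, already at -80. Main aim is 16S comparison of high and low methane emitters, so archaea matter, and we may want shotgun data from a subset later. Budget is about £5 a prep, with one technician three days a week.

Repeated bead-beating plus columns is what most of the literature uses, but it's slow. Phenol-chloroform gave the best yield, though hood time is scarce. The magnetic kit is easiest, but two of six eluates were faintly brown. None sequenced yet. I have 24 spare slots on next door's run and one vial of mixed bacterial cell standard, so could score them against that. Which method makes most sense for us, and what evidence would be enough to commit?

I'd choose the magnetic kit with repeated bead-beating in front, provided it passes a pilot and fits your £5. That combines thorough lysis with manageable labour. Phenol needs too much hood time.

Try about 200 mg of fibre or fluid pellet, with 0.1 and 0.5 mm zirconia beads and two three-minute beatings. The brown is probably humic material, so add a wash, and halve the input if it persists.

The bacterial standard can't tell you about methanogens or fibre, so spend most slots on rumen material. Give the magnetic and column methods 12 each: both fractions from one high and one low emitter in duplicate, three standard aliquots and a blank. Use primers that cover archaea.

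I'd commit if:

- Tenfold dilution delays qPCR by about 3.3 cycles, indicating little inhibition.
- Methanogen mcrA copies per gram are within about twofold of the column result.
- Duplicates differ much less than animals, with no consistent loss of Methanobrevibacter or the standard's Gram-positives.
- You get a few hundred nanograms of DNA for shotgun work.

If both methods badly distort the standard in the same way, the product itself may be responsible. Choose on the rumen results, and check for shared bias with another supplier's cell standard.

If sequencing won't be back this week, decide provisionally on qPCR and yield. Should the kit fail, use columns, which at 24 preps a day take about six weeks. Either way, mix high and low emitters in every batch.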